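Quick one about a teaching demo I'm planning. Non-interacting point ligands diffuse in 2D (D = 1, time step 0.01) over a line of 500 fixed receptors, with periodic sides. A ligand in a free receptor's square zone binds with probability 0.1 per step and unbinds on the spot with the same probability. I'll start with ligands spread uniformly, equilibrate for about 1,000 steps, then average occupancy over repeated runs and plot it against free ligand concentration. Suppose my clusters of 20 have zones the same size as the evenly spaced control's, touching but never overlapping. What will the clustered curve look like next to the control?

The thing to check is whether any of your rules does something besides its intended job. The zones have equal areas and never overlap, so clustering removes no capture area. Bound ligands don't obstruct others, and periodic sides neither add nor remove ligand. Release on the spot matters most, because it makes unbinding the exact reverse of binding. Detailed balance then holds, and free ligand is uniform at equilibrium. Clusters encourage rebinding by neighbours, but those neighbours also compete for arriving ligand, and the two effects cancel.

Having only 500 receptors could matter through noise or ligand depletion. At half occupancy, however, a single snapshot fluctuates by only about two percentage points before averaging. Plotting against free ligand accounts for depletion, and any remaining correction from finite numbers is the same for both layouts, since the equilibrium weights don't depend on receptor positions. Changing the receptor count won't separate the curves.

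The uniform start also creates a temporary depleted layer as the empty receptors fill, and this is deeper beside clusters. Your 1,000 steps give ten time units, enough for diffusion over roughly four to five length units and far longer than the ten-step bound lifetime. For zones comparable to your step length of about 0.14, the remaining lag should be a few percent at most. It would become noticeable with zones approaching a unit across, in which case you should run longer until occupancy stops drifting.

You should expect the clustered curve to lie on top of the control, with the same hyperbolic shape, plateau and midpoint. Occupancy will be approximately c/(c + K), and with equal binding and unbinding probabilities, K is roughly one free ligand per zone area, subject to a small correction from your update order. Clustering can slow the approach to equilibrium, but it leaves the final curve unchanged.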